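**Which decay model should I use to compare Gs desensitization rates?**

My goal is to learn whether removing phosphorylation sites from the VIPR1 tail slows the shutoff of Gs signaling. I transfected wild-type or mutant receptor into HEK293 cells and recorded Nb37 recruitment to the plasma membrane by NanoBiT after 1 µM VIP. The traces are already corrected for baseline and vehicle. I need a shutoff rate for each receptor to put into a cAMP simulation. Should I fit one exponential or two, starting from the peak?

**Best answer**

Don't fit either until you have isolated Gs. VIPR1 also turns on Gq/11 at the plasma membrane, and Nb37 recruitment reflects that too. The Gq/11 portion rises and fades quickly, so a fit starting at the peak can mistake its disappearance for Gs desensitization. A mutation that altered only Gq/11 coupling could then appear to change Gs shutoff. Vehicle correction cannot fix this, and a second exponential cannot tell you which protein caused which phase.

Collect new traces for both constructs with Gq/11 blocked:

1. At around 24 hours post-transfection, wash and lift the cells, then centrifuge them (500 × g, 3 minutes).
2. Suspend them in pH 7.4 buffer (20 mM HEPES, 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂, 1.8 mM CaCl₂) plus 5 µM coelenterazine-h.
3. **Treat one half with 1 µM YM-254890.** The other gets the equivalent DMSO, 0.1%.
4. Pipette 100 µL aliquots into a white plate and allow 30 minutes at 37°C. **Never wash the inhibitor out.**
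5. Take baseline readings twice a minute for 5 minutes. Give separate wells from both halves VIP or vehicle, and follow them for 30 minutes.
6. Convert readings to fold over each well's mean baseline. Within each half, subtract average vehicle fold from average VIP fold.

**Fit the YM-254890 traces**, since these represent Gs. Start with one exponential and a plateau, adding another only if the residuals require it. Also plot the DMSO response minus the inhibited response to estimate each construct's Gq/11 contribution, which may differ.

That split is approximate if the pathways interact, and it rests on just two overexpressed receptors at high agonist levels in HEK293 cells, so check your mutant. YM-254890 should be inert in a Gαq/Gα11 double knockout and erase whatever response persists in a Gαs/Gαolf double knockout. Recruitment of p63RhoGEF gives an independent test of blockade. Agreement with cAMP data would not establish that Nb37 is specific.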